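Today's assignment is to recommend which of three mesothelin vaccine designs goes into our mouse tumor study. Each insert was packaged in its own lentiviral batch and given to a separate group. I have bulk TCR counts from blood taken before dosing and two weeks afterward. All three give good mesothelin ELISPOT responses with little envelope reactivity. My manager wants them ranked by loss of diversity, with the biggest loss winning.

What would a design with no insert score? Possibly a tenfold loss, about what a working vaccine gives. I could therefore end up ranking batches by their particle proteins or producer-cell leftovers. Quiet envelope wells do not reassure me, because they sample one cytokine against a fraction of what was injected.

Before naming a winner, I will request sequenced empty-vector groups matching each production process, dose, route and schedule. I will bring all libraries to one depth, compute D = exp(−Σ p ln p) with p as clonotype frequency, and take log10(D_after/D_before) per mouse. Each design's score becomes its mean minus its control's mean, with uncertainty from variation among animals.

Those scores might all sit near zero despite real mesothelin responses. I will therefore also compare the repertoire fraction in clones over 1% and recurring V/J biases, then verify promising patterns in multimer-sorted cells. These readouts have only modest backing, so they must hold up across our own mice.

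If the decision cannot wait, I will base a provisional choice on ELISPOT and explain that the present sequencing cannot rank the inserts.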